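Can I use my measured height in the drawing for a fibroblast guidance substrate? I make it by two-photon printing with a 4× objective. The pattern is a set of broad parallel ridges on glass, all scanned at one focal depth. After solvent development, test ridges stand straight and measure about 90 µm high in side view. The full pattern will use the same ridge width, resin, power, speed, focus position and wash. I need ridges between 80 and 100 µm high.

**Best answer:** Yes, put 90 µm on the drawing and print with those settings.

A height like yours becomes misleading when it is used to decide how far apart to stack layers. With low-magnification optics, layers can overlap on paper and still shrink, distort or come apart in the developer, perhaps because they meet only at weakly cured margins. The usable step can be several times smaller than one layer's height, and it has to be found from developed multilayer blocks.

Your ridges, however, are all scanned at one focal depth. Each is a single layer attached to the glass, so there are no joints between layers and no vertical step to choose. You have also measured them after development, under the conditions you will use for the full pattern. That is a direct measurement of the feature you want, and a spacing sweep would add nothing.

Locate the glass surface as you did for the test, write the pattern and develop it. Finish with the usual comparison of images before and after washing.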